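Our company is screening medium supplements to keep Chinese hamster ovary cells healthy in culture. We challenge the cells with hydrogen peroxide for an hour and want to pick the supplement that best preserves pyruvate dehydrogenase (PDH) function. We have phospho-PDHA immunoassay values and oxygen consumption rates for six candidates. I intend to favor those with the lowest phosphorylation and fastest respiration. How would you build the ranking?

Rank them by measured enzyme activity, because your scheme could reward inhibited cultures. Peroxide probably suppresses PDH even when phosphorylation drops, by reversibly oxidizing three cysteines of its DLAT subunit, while glutamine consumption can lift respiration.

For each supplement, harvest challenged and unchallenged cells at equal density and time. Extract mitochondria with phosphatase inhibitors, avoiding reducing agents that could restore activity. Assay PDH per milligram of protein, then rank by challenged divided by unchallenged activity. Reports conflict and hamster cells may differ, so first check for the drop in unsupplemented medium.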